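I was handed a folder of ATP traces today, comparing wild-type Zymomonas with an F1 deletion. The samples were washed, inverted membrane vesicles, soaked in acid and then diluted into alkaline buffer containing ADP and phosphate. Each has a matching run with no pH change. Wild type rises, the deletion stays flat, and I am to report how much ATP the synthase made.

These are washed vesicles, so the cytoplasm is gone. With starved whole cells, I would distrust a flat F1 trace, because the mutant might also have lost substrate-level ATP production. I would then want an FO deletion and glucose pulses for every strain. Here neither preparation has working glycolysis to lose, and glucose would test nothing.

I can use the ordinary subtraction. I will normalize to membrane protein, correct each ATP increase for its constant-pH run, and take the deletion from wild type. I will report that difference as synthase-dependent ATP.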